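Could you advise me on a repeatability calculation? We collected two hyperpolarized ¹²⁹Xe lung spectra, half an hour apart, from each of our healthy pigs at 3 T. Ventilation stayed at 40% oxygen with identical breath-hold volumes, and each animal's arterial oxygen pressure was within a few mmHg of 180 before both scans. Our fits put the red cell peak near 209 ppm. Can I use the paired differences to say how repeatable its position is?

Yes, use the standard paired analysis. Oxygen complicates such comparisons when arterial oxygen pressure changes between scans, because the pig red cell peak drops as pressure climbs, apparently even at full saturation. Your pressures matched, so no oxygen adjustment is needed.

Subtract each animal's first shift from its second, and plot the differences against the pair means. Report the mean difference as bias, with limits of agreement at that mean ± 1.96 standard deviations of the differences. Include confidence intervals, especially if you have few animals.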